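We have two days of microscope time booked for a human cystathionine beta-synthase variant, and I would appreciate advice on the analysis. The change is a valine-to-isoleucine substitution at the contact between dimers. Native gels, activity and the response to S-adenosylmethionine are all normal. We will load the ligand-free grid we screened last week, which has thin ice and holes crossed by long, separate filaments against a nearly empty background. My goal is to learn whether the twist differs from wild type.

The standard route is to trace filaments and reconstruct them helically, and its weakness is that it ignores protein that has not polymerized. That matters when an interface variant is assumed to form filaments because its gels and activity look normal. Such a variant, particularly one with reduced thermal stability, can reach the ice as free dimers and need single-particle picking.

You have already seen long filaments, with little else, on the very grid you will use. That answers the assembly question directly, so take the standard route.

First, collect from squares resembling those you screened. Trace the filaments and extract overlapping segments, spaced by about one helical rise. Clean them by reference-free 2D classification, and check the repeat in the class averages and their power spectra.

Next, refine against a low-pass-filtered starting map, searching over both rise and twist so that you do not lock in the wild-type values. Process the wild-type data the same way, with calibrated pixel sizes. Finally, refine independent subsets of filaments to see whether any difference in twist exceeds the variation within each sample.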